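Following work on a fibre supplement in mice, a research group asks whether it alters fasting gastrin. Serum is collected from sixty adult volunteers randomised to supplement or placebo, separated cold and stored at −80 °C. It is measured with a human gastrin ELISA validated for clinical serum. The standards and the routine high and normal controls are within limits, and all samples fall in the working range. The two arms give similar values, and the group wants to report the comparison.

These sera come from people, the species for which the kit was designed and validated. The comparison can therefore be analysed in the ordinary way.

Species matters when a human ELISA is borrowed for mice. Such a kit can miss established mouse hypergastrinaemia even after appearing in mouse publications, although the evidence concerns only one product. A null result then needs serum from known high-gastrin mice as well as spike and dilution checks, and failure to distinguish those mice from normal ones means moving to a mouse-validated radioimmunoassay. Here, clinical validation already covers the hormone and the serum being measured, and the routine controls show that the run worked. The earlier mouse work has no bearing on the assay.

Take natural logarithms of the concentrations and calculate exp(mean ln supplement − mean ln placebo). Obtain a Welch 95% confidence interval for the log difference and exponentiate both ends. If the interval includes one, report that no change was detected, and use its limits to state how large an effect remains compatible with the data.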